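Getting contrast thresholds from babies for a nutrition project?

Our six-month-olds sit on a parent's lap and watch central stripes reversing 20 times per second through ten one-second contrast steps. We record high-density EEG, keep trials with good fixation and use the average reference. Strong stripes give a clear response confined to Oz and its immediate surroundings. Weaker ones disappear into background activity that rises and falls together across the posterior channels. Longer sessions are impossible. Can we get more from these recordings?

Your background moves together across electrodes while your response is focal. That combination favors subtracting nearby channels. Whole-head averaging leaves much of the posterior background and can bring in sucking and squirming artifacts from elsewhere.

Once faulty channels are repaired, make the mean of the sensors at Oz, O1, O2, POz and Iz your reference. You get an approximate Laplacian, so expect fewer microvolts and judge success by z-scores.

For every step, average the trials before taking the spectrum. Calculate z = (20 Hz amplitude − noise mean) / noise standard deviation, using six bins per side and skipping 19 and 21 Hz. Pick the electrode with the greatest mean z over the five strongest steps. Don't average the cluster, which now sums to zero. Working toward faint stripes, mark the last nonsignificant step where at least three of the four before it exceed 2.33.

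Support for this is limited and comes from adults. Try both references on your infants, comparing z-scores, failed estimates and agreement between odd and even trials.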